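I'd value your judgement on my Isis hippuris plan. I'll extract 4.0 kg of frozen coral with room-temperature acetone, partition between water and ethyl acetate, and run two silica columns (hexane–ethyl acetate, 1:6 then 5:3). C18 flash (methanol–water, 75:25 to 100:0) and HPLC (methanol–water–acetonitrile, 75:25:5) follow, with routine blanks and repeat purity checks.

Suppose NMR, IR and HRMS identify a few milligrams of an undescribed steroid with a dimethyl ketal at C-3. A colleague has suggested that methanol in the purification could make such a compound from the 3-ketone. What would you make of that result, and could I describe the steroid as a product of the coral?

I start with what methanolic C18 chromatography assumes. It suits compounds that are indifferent to hours in neutral aqueous alcohol, so I need to ask whether this coral's steroids qualify. A saturated 3-ketone is an unhindered cyclohexanone and readily forms a dimethyl ketal in methanol with a little acid. Your colleague's chemistry is sound, but it needs a catalyst and is favoured by scarce water.

Where would those conditions meet? The extraction, partition and silica columns use no methanol, so the mildly acidic silica never sees the necessary reagent. By the C18 stage, salts and strong acids from the animal should be largely gone, and you add no acid modifier. Residual silanols are weak catalysts, and the HPLC eluent is nearly a quarter water.

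The most vulnerable point is the pure methanol end of the flash gradient. Yet a steroid that elutes conveniently in your HPLC mixture should leave the flash column while water is still present, and evaporating those fractions makes them wetter as methanol is lost. A few milligrams could represent slight conversion of an abundant ketone, so I can't exclude it, but I would be much more suspicious with TFA, storage in neat methanol, or methanol mixed with aged chloroform.

Because origin is the claim being challenged, I would keep some ethyl acetate extract and silica fractions away from methanol, then compare them with the isolate by LC-MS in acid-free acetonitrile and water. Finding the ketal there would answer the objection directly. If you also isolate the parent ketone, you can pass it through the same C18 and evaporation steps, where I would expect little or no conversion.

On these conditions, I would read the steroid as probably a coral product. You can report it as a new steroid isolated from Isis hippuris, using its detection before any methanol contact to support calling it naturally occurring.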